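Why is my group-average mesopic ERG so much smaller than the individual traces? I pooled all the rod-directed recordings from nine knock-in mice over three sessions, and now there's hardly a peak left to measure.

Your traces are probably cancelling because they differ in timing or polarity. Rod-directed responses can change phase substantially, or even invert, across the mesopic range, so pooling light levels can flatten perfectly good recordings. Mixing temporal frequencies does the same.

The quickest check is to overlay the traces, coloured first by stimulus condition, then by session, then by mouse. The pattern should tell you which fix you need:

- If they separate by light level or frequency, average each condition separately. If your knock-in is human L-opsin, responses at about 2.5 to 10 cd/m² can resemble inverted cone responses, though this may not hold everywhere. A reversal could be physiological or reflect residual cone contrast, so compare it with the negated cone-directed waveform and check your calibration. Classify polarity before picking peaks, and report inverted levels separately from your rod amplitude and latency curves.
- If one session is flipped or shifted, look for swapped electrode leads or a change in trigger, stimulus phase, sampling rate or filtering. Correct only differences you can verify. With noise stimuli, calculate each impulse response from its own sequence before averaging.
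- If peaks vary between mice within a condition, suspect temperature, anaesthetic depth or adaptation time. Measure each mouse individually, and next time hold 37 °C and use a fixed adaptation period.
- If nothing lines up, the individual peaks may be mostly noise. Compare averages of odd and even sweeps, which should agree if the response is real, and compare both with a steady-background recording.

Should the traces line up well and the mean still be small, check the calculation for blank trials or missing values entered as zeros.

For the final analysis, average repeats within each mouse and condition, so that n is nine. With sinusoidal stimuli, extract Fourier amplitude and phase at the stimulus frequency, then compare the mean of the amplitudes with the amplitude of the vector mean. A much smaller vector mean shows how much you are losing to phase scatter. With impulse responses, report each animal's signed amplitude and peak time. Avoid aligning noisy traces on their largest peaks, because that can manufacture a convincing response.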